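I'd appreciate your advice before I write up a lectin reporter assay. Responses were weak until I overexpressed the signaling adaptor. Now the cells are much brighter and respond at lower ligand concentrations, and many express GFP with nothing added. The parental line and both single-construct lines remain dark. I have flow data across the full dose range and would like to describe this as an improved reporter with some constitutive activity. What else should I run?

First, test whether your sensitized lectin recognizes the culture's own glycans, the likeliest explanation for that baseline. Grow cells with a competing monosaccharide, a nonbinding sugar or neither for about 48 hours, because GFP disappears slowly. For dectin-2, use mannose and galactose at 25 mM each. Measure after 16 hours of mock stimulation. Suppression by the competitor alone supports self-recognition, although each lectin needs its own check.

Before claiming improvement, compare channel capacity, the maximum mutual information between dose and GFP, with and without extra adaptor. Greater sensitivity can accompany poorer discrimination.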